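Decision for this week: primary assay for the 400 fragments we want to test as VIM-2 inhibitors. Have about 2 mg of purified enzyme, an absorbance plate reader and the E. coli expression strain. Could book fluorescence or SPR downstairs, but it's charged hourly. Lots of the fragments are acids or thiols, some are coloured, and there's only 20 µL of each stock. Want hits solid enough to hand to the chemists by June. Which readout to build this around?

Build it around nitrocefin hydrolysis with purified VIM-2 on your own absorbance reader. Reading rates removes most constant colour interference, and the screen will use only micrograms of enzyme. Whole cells would confound inhibition with permeability.

Start with 100 µL wells containing 50 mM HEPES at pH 7.2, 100 mM NaCl, 0.01% Triton X-100 and 1 to 10 µM zinc sulphate, without DTT or EDTA. Measure Km and use nitrocefin near it, probably around 20 µM. Titrate enzyme from about 0.05 to 1 nM for linear rates at 486 nm over five to ten minutes.

Screen in duplicate at 500 µM after a 15 minute preincubation. Assuming 100 mM stocks, that takes 1 µL each, plus dilution losses. Read before adding substrate to flag strong absorbers, include matched DMSO, enzyme-free and L-captopril controls, and get Z′ above 0.5 before touching the library.

Your main risk is mistaking zinc stripping for useful binding, since acids and thiols can do either. I'd take anything giving over 50% inhibition through these checks:

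- Run dose responses from fresh solid, because thiols oxidise in DMSO and stocks can contain metal contaminants.
- Compare low and 100 µM zinc, and short and long preincubations. A large potency loss with zinc, or inhibition that grows with time, suggests stripping.
- Mix fragment with nitrocefin alone, since thiols can attack it directly.
- Confirm with imipenem at 300 nm in UV-transparent plates, where fragment absorbance allows.

Then book SPR for the best 10 to 20, so that you pay only to confirm direct binding. Fluorescence with the substrate FC5 is the better primary only if a pilot plate shows that colour swamps many wells, and it brings its own quenching artefacts.

Reorder solids as soon as hits appear, as delivery could be what threatens June. Give the chemists compounds with a reproducible IC50, little zinc shift and independent evidence of binding, ranked by ligand efficiency.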